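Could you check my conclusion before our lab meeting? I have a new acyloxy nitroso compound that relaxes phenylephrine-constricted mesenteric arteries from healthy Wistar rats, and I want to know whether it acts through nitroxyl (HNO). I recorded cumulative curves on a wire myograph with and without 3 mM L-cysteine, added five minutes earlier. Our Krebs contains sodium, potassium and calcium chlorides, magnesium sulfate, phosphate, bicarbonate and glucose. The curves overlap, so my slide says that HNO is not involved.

That slide could dismiss a real HNO donor. Your Krebs has no metal chelator, and in such buffer 3 mM cysteine can fail to inhibit even Angeli's salt, a known HNO donor, in healthy rat mesenteric arteries. Adding it only minutes beforehand is no protection. Including EDTA restores the inhibition.

Trace copper probably oxidizes HNO to nitric oxide (NO), which relaxes the artery despite cysteine. That explanation is unproven, since NO scavenging has not exposed the expected NO component. The EDTA evidence also covers only one donor in this vessel, so check it in your own baths.

Label the present result inconclusive, state the buffer recipe, and repeat as follows.

1. Put EDTA in the Krebs throughout, starting at about 26 µM.
2. Run full curves to your compound and Angeli's salt in parallel, each with and without 3 mM cysteine added five minutes before. Inhibition of Angeli's salt confirms that you have enough EDTA.
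3. Repeat that control in any group you add. Cysteine can work in diabetic arteries while failing in healthy ones in the same chelator-free buffer.
4. Test for NO with 100 µM hydroxocobalamin added 15 minutes before. The NO donor DEA/NO should shift roughly four- to eightfold. This does not validate the cysteine test, and ODQ cannot separate the species because it inhibits responses to both.
5. Calculate ΔpEC50 as control pEC50 minus pEC50 with scavenger, giving a fold shift of 10^ΔpEC50. Report ΔpEC50 and the change in maximum with confidence intervals. Either a rightward shift or a lower maximum is inhibition.

If cysteine inhibits both agents, HNO involvement is supported but not proven, because cysteine can also react directly with some dilators. If it inhibits only Angeli's salt, you have evidence against extracellular HNO. If it inhibits neither, the assay has failed.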